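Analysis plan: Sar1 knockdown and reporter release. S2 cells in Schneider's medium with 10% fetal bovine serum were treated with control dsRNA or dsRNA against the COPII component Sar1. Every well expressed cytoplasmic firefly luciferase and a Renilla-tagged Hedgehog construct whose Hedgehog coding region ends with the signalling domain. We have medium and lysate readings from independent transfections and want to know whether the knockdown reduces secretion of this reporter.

We will analyse the existing readings as ordinary secretion ratios. The medium would need attention if the cells were overexpressing full-length Hedgehog. That precursor uses cholesterol to cleave itself, and because S2 cells cannot make sterols, serum alone can leave some of it uncleaved inside the cell. Such cultures should receive extra cholesterol before and during expression.

Our construct, however, is HhN. It has no autoprocessing domain and receives no cholesterol, so there is no cleavage step to stall. We need neither a supplemented repeat nor a correction for precursor.

1. Subtract the matching background from each reading and scale it to the total sample volume.
2. Calculate R = medium Renilla activity/lysate Renilla activity for each well.
3. Inspect firefly activity for signs that the knockdown harmed the cells.
4. Divide knockdown R by control R within each transfection, and report the geometric mean with its confidence interval.

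A lower ratio in healthy cells will be read as reduced HhN secretion. We will confine the conclusion to HhN, since full-length Hedgehog traffics differently.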